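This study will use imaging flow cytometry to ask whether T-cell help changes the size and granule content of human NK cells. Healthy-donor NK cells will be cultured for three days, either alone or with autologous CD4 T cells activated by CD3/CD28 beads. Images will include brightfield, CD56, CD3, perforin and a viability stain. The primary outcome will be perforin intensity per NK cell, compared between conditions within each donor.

NK cells will be defined by a label applied before co-culture. In these cultures, a fraction acquire CD3 from the T cells and many stain dimly for CD4, so a CD3-negative definition would omit roughly 5–40% of them from the co-culture arm alone.

NK cells for both arms will receive 5 µM CFSE for 10 minutes at room temperature and be washed before plating. CD3 will be recorded, but neither CD3 nor CD4 will justify exclusion. Perforin will be measured in every focused image of a single, live, CFSE-positive cell, including cells dimmed by division.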